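Purified rat APOBEC1 fusions without cofactors can lose all Sanger-detectable C-to-U RNA editing at just 75 mM NaCl or at 25 °C, so near-physiological buffer can make working enzyme look dead. Salt may weaken RNA binding, or the enzyme may be so weakly active that a modest slowdown hides its editing.

Edit at 37 °C in low salt, starting at about 20 mM NaCl. A workable recipe for fixed samples is 20 mM Tris pH 7.5, 20 mM NaCl, 5 mM DTT and 0.2 U/µL RNase inhibitor for 16 hours. In a tube, with 1.2 µM enzyme, 0.1 µM RNA and 2 U/µL inhibitor, warm, low-salt reactions can convert about a quarter of the C at edited sites overnight. Count carried-over salt, since a 300 mM stock making up a quarter of the reaction adds 75 mM.

The evidence is narrow, covering His6-MBP-tagged rat APOBEC1 fused to nanobody TP897 on one RNA. Another construct or added cofactors might shift the limits.

Results also differ between labs, so check your enzyme alongside your first reaction. Compare overnight duplicates at 20, 75 and 150 mM NaCl at 37 °C, plus 20 mM at 25 °C and a no-enzyme control, by RT-PCR and Sanger sequencing. If a true off state matters, deep-sequence a sample stopped right after cold binding.

For antibody-directed editing in fixed samples, a workable procedure is to bind the fusion for 1 hour on ice in PBS-based buffer. Wash six times in PBS with Tween-20 and twice in editing buffer, all cold, then incubate overnight at 37 °C. The enzyme works afterwards. Cold and salt probably limit premature editing, but neither complete shutdown nor improved specificity is established.

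Titrate the fusion around 1 µg/mL, since both more and less can reduce specificity. Keep edit clusters shared by three replicates and subtract buffer-only clusters. This improves motif enrichment but discards over nine-tenths of clusters, possibly including true sites. Substantial background remains, so judge enrichment against a control lacking primary antibody.

High salt is fine for purification and storage, PBS suits binding and washing, and fusions expressed in living cells need no low-salt treatment. In general, though, activity in cells doesn't guarantee that a purified enzyme works in physiological buffer.

With any similar purified fusion, default to warm, low-salt editing, and keep it if nothing else works. If editing persists in higher salt or at 25 °C, use whichever working condition suits your sample, but don't rely on that variable to stop the enzyme. If even warm, low-salt reactions fail, troubleshoot the protein, RNA and primers.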